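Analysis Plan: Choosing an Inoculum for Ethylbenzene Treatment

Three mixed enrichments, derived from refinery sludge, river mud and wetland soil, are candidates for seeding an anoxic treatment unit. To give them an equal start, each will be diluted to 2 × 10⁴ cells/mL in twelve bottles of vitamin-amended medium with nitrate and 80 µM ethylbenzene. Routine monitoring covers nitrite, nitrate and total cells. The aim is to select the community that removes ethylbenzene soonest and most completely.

Candidates will be ranked on ethylbenzene disappearance, determined by gas chromatography. Each will have ethylbenzene-free and vitamin-free controls, and uninoculated bottles will reveal losses to stoppers and sampling.

Ranking on nitrite could select the wrong community. In theory, each ethylbenzene yields 42 electrons and therefore 21 nitrite. In a sparse mixed culture, though, the first few hundred micromolar nitrite may come from members living on medium additives. The apparent winner could simply be the fastest vitamin consumer, while a culture whose nitrite is leveling off could be the one starting on the pollutant. Because that later phase can yield far less nitrite than theory predicts, blank subtraction would not repair the ranking.

First, we will describe early increases in cells and nitrite only as nitrate-reducing activity, presuming little removal until chromatography shows otherwise.

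Second, we will graph nitrite against nitrate used, and ethylbenzene against nitrite, bottle by bottle. We will locate where the first graph bends below a slope of one and test whether removal begins at that bend.

Third, we will compare bottles at matching stages of removal. For each candidate, we will report the proportion that became active, their lag times and their final removal.

Fourth, we will correct 16S fractions for gene copy number and multiply by total counts to find populations that increase as ethylbenzene falls.

Fifth, we will check the attribution. Under denitrification, electron uptake is twice the nitrite formed plus five times the difference between nitrate consumed and nitrite formed. Uptake beyond that in ethylbenzene-free controls should approach 42 per molecule removed, less the share entering biomass.

These precautions draw on limited experience with benzene, and vitamins are not proven to be the donors. Each community's own controls will establish whether it has an early background phase and how large that phase is.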